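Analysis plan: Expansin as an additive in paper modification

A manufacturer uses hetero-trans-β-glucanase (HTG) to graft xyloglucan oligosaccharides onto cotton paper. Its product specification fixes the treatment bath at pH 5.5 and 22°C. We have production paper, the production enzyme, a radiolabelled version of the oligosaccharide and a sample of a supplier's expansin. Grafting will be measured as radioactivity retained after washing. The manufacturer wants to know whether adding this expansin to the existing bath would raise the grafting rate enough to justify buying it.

The conventional design compares rates with and without expansin at the enzyme's optimum, and its weakness is that enhancement can be absent there while present at other pH values. That matters when the aim is to learn whether an expansin can help at all, or to choose operating conditions. Here the bath is fixed at 5.5. Although this is HTG's optimum, a benefit at another pH could not affect the purchase, so we will use the conventional design.

**Preparation.** We will agree on the smallest worthwhile rate increase before collecting data. Scaled-up mock mixtures will confirm that both treatments are at pH 5.5 after the protein stocks are added. A pilot lasting up to 24 hours will establish an enzyme dose and duration that give linear incorporation.

**Reactions.** Each 20 mg paper sample will receive 20 µL containing either 0.4 µg expansin or matched buffer. We will then add 10 µL containing HTG, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin, and incubate at 22°C. Both treatments, inactivated-enzyme blanks and expansin-only controls will be run at least in triplicate.

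**Measurement.** Formic acid will stop the reactions. Staff wearing face protection will wash the paper in alkali-resistant vessels with 6 M NaOH, for 12 hours at 20°C and then one hour at 100°C. Samples will be rinsed overnight in running water, dried and counted.

**Calculation.** Rates will be blank-corrected counts divided by time. We will report the difference and ratio between treatments, each with a 95% confidence interval.

**Decision.** We will recommend purchase if the interval for the difference lies wholly above the agreed threshold, and decline if it lies wholly below. An interval spanning the threshold will be reported as inconclusive. A negative result will stand as the answer for this bath, without tests at other pH values.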